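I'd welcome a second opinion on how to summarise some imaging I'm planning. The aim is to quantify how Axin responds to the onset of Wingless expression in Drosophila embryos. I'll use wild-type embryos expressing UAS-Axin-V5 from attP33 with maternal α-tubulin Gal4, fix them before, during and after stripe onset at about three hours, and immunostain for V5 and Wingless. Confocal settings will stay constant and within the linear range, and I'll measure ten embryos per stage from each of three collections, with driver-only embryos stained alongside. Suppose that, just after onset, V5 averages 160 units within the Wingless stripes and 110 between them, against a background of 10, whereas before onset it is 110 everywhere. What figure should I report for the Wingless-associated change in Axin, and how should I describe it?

Subtracting the background gives 150 units within the stripes and 100 between them, compared with 100 everywhere before onset. The spatial and temporal comparisons therefore agree, and the unchanged interstripe signal shows a rise in the stripes rather than a loss between them.

Since Axin inhibits Wingless signalling, I would consider whether the Gal4-driven protein could swamp the response. That would require enough excess to leave cells largely unresponsive, which would tend to flatten the pattern. Your signal changes where and when Wingless appears, and stripe and interstripe cells share the same maternal driver and insertion, so transgene dosage does not explain the difference. Naming the measured protein as Axin-V5 covers the scope of the result.

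Calculate the corrected ratio for each embryo, average within collections, and show the variation across the three collections. Report a 1.5-fold, or 50%, increase in background-subtracted Axin-V5 immunofluorescence within Wingless stripes just after onset, relative to both interstripe cells and pre-onset embryos, with no change between stripes.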